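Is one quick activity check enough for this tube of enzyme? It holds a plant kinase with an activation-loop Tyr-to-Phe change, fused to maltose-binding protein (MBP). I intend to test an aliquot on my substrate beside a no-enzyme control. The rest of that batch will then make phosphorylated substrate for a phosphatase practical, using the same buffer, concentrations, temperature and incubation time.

Yes. Extra work is needed when you use a fusion to judge whether a residue matters. Such a mutant can look active with MBP and nearly dead with glutathione S-transferase while wild type works with both, though the tag may not be responsible. You would then treat it as impaired, compare both fusions against wild type, and require plant rescue before calling the residue dispensable.

You are testing the very batch you will use, under the same conditions, so another fusion cannot change your answer. Run your check and use the batch if it phosphorylates enough substrate.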